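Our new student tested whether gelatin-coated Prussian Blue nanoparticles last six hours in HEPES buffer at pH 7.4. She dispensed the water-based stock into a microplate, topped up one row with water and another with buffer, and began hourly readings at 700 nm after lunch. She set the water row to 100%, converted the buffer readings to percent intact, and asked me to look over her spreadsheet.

Her spreadsheet will overstate the damage. At pH 7.4 the absorption band slides to shorter wavelengths and weakens within seconds, perhaps by a fifth, although the amount depends on the formulation. This is a reversible response to pH, while actual breakdown takes hours.

She should prepare a new plate beside the reader and measure the buffer wells within a minute of mixing. After subtracting buffer blanks, percent intact is 100 times each well's later absorbance divided by its own first reading. The water row only shows whether the particles stay stable in water.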